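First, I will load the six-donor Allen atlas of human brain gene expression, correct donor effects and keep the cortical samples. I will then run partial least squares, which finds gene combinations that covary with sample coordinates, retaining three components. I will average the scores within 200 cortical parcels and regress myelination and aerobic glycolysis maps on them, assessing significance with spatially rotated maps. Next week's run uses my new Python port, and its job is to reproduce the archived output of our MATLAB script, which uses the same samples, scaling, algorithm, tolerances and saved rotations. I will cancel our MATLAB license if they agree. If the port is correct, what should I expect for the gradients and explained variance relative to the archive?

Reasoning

With identical samples, scaling and algorithm, partial least squares is a deterministic calculation. The two languages may sum numbers in different orders or call different linear algebra libraries, so rounding will differ, and those differences pass through each successive component. In double precision they normally remain many orders of magnitude below anything that would alter a cortical map.

The direction of each component is less constrained. A singular vector and its negative are equally valid solutions, so a correct port may return a gradient with its scores and gene weights reversed. Parcel averaging preserves that reversal, and the corresponding regression coefficient changes sign with it. Their product is unchanged, which leaves fitted values and explained variance the same.

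Components could also swap or mix if the leading singular values at an extraction step were almost tied. Rounding alone would require an extremely close tie to do this, which is improbable for real expression data and three anatomical axes. Even then, mixing within the same three-dimensional score space would leave the joint regression fit unchanged.

The significance tests would ordinarily vary between runs because rotations are drawn at random. Here the saved rotations are reused, so the null distributions of explained variance should match, as should the p-values, barring a numerical tie with the observed statistic. Uneven donor sampling and spatial smoothness affect the biological interpretation, but they enter both programs identically and cannot cause disagreement.

A correct port should therefore, with high confidence, reproduce all three gradients to numerical tolerance, apart from possible sign reversals. The variance explained by each component, the fits to myelination and aerobic glycolysis, and their rotation-based significance should also match the archive. After signs are aligned, the correlation between corresponding gradients should be essentially one, and any material discrepancy would point to a difference in implementation or inputs. Run the comparison as planned, and if the outputs agree in this sense, the MATLAB license is no longer needed for this analysis.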